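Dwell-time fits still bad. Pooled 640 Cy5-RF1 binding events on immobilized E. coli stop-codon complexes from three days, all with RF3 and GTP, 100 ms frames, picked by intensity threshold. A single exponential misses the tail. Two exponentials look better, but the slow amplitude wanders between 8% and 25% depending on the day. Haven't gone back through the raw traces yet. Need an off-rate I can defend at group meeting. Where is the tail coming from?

My best bet is that I'm pooling two kinds of event. The first RF1 on a ribosome has to release the peptide, and the ribosome then seems to need a separate activation step before it can rotate and shed RF1. Later ones skip both and leave quickly. Activation can take tens of seconds near 20°C regardless of RF3, but matters little at 30°C. The slow fraction would then vary with each day's intact peptidyl-tRNA, temperature and delay before imaging. I'll check the temperatures and split first from later events, provided recording began before RF1 arrived. Warming to 30°C or pretreating with unlabeled RF1, RF3 and GTP, then washing, should shrink this tail. Puromycin is less decisive, since it may not trigger activation.

Next is variable RF3 activity or a subset of ribosomes that responds poorly, which would give repeated long dwells. Fresh GTP, a fresh RF3 aliquot and an RF3 titration should fix the former, while the latter will cluster on particular molecules. The other candidate is picking, since a threshold accepts surface-stuck RF1 and merges closely spaced visits.

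The raw traces are the quickest test. I'll inspect the 50 longest events for ribosome colocalization, single-dye intensity, brief gaps and binding order, then apply the same acceptance rules to all 640. Sticking calls for better passivation, checked in a ribosome-free channel, and merging calls for less RF1 or hidden Markov idealization.

Then I'll fit unbinned dwells by maximum likelihood, accounting for a two- or three-frame detection limit and censoring events cut off by the movie's end. I'll share both rates across days if temperatures matched, let amplitudes vary and bootstrap by molecule. With only about 15 to 55 slow events per day, some of the wander could be fitting noise. Bleaching shortens dwells, so I'll measure it on immobilized Cy5 at the same power and subtract that rate.

For group meeting, I'll show per-day survival curves and, if it holds across days, quote the fast rate with its confidence interval as the apparent off-rate with RF3 and GTP, reporting the tail separately. I'll state the temperature and whether that rate describes only rebinding. If it doesn't hold, I'll give per-day median dwells and call the rate provisional.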